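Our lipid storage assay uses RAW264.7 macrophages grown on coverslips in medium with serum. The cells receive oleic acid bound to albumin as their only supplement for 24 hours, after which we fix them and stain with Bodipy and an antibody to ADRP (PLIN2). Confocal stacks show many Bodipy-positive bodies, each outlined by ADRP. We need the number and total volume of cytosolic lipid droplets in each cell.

1. Review the load. After cholesteryl hemisuccinate-enriched LDL, ADRP can ring endolysosomal lipid, so ringed structures need testing for a lysosomal membrane. Labs differ on this, so check with LAMP-2 if you ever use that load.
2. Proceed as usual here. Oleate on albumin is esterified at the endoplasmic reticulum without needing lysosomal digestion, so ADRP remains a useful droplet marker.
3. Count the ADRP-ringed Bodipy bodies and sum their volumes for each cell, because these are the cytosolic droplets you want to measure.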